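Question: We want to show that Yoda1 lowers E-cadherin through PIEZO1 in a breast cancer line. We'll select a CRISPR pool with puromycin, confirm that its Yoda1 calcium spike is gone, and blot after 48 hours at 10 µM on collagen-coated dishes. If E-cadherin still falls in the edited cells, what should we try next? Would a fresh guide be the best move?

Best answer: You are expecting a fast readout to predict a slow one. Removing a target can silence a compound's first effect while leaving other routes available during a long incubation.

Your spike reports minutes of channel activity, whereas E-cadherin reflects two days of everything Yoda1 does. Reading its fall as failed editing could send you through guide after guide, each giving another pool that may contain functional cells, and the same ambiguity.

Loss of the calcium response doesn't guarantee loss of Yoda1's slow effects. They often go too, but reports conflict, so measure dependence for each endpoint in your line. Genotype the pool, keep its passage low, and treat it beside scrambled-guide cells at several doses, with time-matched vehicle, in three or more independent experiments. Collect 3-hour RNA as well as 48-hour protein, and test the genotype-by-treatment interaction for each.

If a protein response remains, put your effort into validated null clones. Its disappearance there would implicate leftover functional cells in the pool. Only if it persists in those clones should you call it off-target.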